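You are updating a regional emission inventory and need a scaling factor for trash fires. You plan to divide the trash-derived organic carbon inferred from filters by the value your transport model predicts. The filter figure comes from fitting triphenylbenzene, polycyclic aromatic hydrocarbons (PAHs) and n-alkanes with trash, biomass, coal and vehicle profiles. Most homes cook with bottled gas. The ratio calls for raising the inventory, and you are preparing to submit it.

A factor submitted now could be roughly 50% too high. Without a gas profile, the fit can inflate trash burning to explain PAHs from stoves, even when gas supplies just 1–2% of the carbon. Triphenylbenzene cannot prevent this alone.

To fix it, include LPG, or natural gas as its surrogate, and recalculate the factor from that base case. Do not prefer the old run for explaining more carbon or having similar χ². Support for the size of this bias is limited, so compare your two runs instead of applying a stock correction.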